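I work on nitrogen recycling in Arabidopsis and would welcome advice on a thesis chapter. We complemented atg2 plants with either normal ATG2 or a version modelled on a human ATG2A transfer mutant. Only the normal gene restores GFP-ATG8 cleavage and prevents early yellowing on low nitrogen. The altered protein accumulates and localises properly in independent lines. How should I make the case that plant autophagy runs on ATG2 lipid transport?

The standard argument treats failed complementation by a well-expressed, well-placed mutant as proof that transport is needed. It overlooks ATG2's other job, tethering membranes, which could fail even when the protein reaches its destination. There is a brief, unquantified in vitro report of this in human ATG2A mutants. Whether it applies to plants is unknown, so test your own variant.

Purify both Arabidopsis proteins and compare their ability to draw fluorescent liposomes onto bead-supported membranes. This is the decisive comparison. Dilute the proteins until binding is clearly below its plateau, and measure background with protein omitted.

Then verify that your substitutions actually reduce transport, using a dequenching assay with matching lipid mixtures, vesicle diameters and partners. Interpret it alongside the binding data, since fewer tethered vesicles also means less transport.

If only transport is lost, you have good support for your case. If tethering suffers too, or purification proves impractical, write that the altered residues have a role beyond targeting, compatible with lipid transport, but that faulty tethering could also explain the phenotype.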